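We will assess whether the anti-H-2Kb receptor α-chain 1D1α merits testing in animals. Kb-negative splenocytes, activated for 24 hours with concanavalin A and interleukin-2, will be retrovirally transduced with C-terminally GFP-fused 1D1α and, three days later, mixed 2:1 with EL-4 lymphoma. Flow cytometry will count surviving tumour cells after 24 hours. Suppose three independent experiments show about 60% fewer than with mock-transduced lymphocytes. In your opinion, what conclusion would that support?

The comparison suits the question. Both lymphocyte populations receive the same activation and come from Kb-negative mice, so nonspecific killing and any existing alloreactivity against EL-4 are shared. A 60% reduction beyond that background, repeated in three experiments, is a substantial effect.

One might wonder whether the GFP fusion misrepresents the native chain. A C-terminal tag sits on the cytoplasmic side, away from the domains that pair with endogenous β-chains and recognise Kb. If it interfered with folding, assembly or signalling, it would be expected to weaken killing. That would matter when interpreting a negative result, but GFP has no plausible way to create tumour recognition. Here the fused chain evidently works, and the untagged chain would probably do at least as well.

The result would support the conclusion that 1D1α transduction gives activated splenocytes greater activity against EL-4 in vitro, leaving about 40% as many tumour cells as the control after 24 hours. That is sufficient reason to test it in animals.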